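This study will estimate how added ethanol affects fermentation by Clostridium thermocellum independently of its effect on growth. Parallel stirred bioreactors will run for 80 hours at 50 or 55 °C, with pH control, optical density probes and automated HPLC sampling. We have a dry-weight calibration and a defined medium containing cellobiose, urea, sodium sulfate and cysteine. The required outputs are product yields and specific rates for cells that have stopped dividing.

Growth will be arrested by sulfur limitation. Withholding urea would be simpler, but fermentation would probably stall after about a day with half the sugar remaining, obscuring any ethanol effect. An ammonium requirement in glycolysis is the suspected cause.

1. We will omit sodium sulfate and decrease cysteine from 0.1 to 0.01 g/L. Chlorides will replace bulk magnesium or ammonium sulfate. Urea, phosphate, vitamins, trace metals and 5 g/L cellobiose will remain unchanged.

2. Vessels will be thoroughly deoxygenated without sulfide, then seeded with anaerobically washed, growing cells at OD600 0.6 to 0.7.

3. A complete-medium control should reach OD 2.5 to 3. A sulfur-limited control without sugar will reveal products from glycogen and should make around 0.2 mM acetate or less.

4. Each vessel's time zero will be the start of its plateau, expected near OD 1.3 to 1.5. Ethanol will be added then, and earlier data excluded. Growth well beyond one doubling will prompt a search for sulfur carryover.

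5. We will quantify cellobiose, glucose, ethanol, acetate and lactate in every vessel. Fermented cellobiose will equal moles consumed minus half the moles of glucose released. This matters here because both added ethanol and the higher temperature promote glucose release.

6. Yields will be product formed divided by fermented cellobiose. Specific rates will be cellobiose fermented or product formed per liter, divided by biomass concentration and interval length.

7. Treatments will be compared over matching intervals, because rates decay with time, faster at 55 °C than at 50 °C. All results will be attributed to sulfur-limited cells, for which lactate is a major product.

The medium has a narrow evidence base. A pilot will therefore verify that cellobiose falls and products rise beyond 24 hours without further growth. If little sugar remains at the plateau, we will supply more.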